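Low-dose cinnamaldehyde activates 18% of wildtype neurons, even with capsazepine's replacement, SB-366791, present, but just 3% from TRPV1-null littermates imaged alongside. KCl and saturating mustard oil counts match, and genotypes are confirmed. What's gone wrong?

Probably nothing. TRPV1 can support TRPA1 sensitivity, so deleting it can do what briefly blocking it doesn't. Saturating mustard oil would hide that shift. The effect varies between agonists and labs, so I'd check in this order:

1. Confirm that your SB-366791 abolishes responses to about 100 nM capsaicin. If it doesn't, use fresh stock or AMG9810.
2. Run cinnamaldehyde at roughly 10 to 300 µM in both genotypes, comparing amplitudes as well as counts. A rightward shift supports reduced sensitivity, while a lower maximum suggests fewer functional channels.
3. Check that 1 µM A-967079 abolishes the wildtype response, confirming it is TRPA1.
4. Try sensitizing both genotypes for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated cells. Recovery that A-967079 blocks suggests TRPA1 is present but less sensitive.

If those hold, report that TRPA1 sensitivity depends on TRPV1 expression but apparently not its activity during the stimulus. Longer-term activity could still matter. Acute knockdown or re-expression would then separate an ongoing role from developmental compensation.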